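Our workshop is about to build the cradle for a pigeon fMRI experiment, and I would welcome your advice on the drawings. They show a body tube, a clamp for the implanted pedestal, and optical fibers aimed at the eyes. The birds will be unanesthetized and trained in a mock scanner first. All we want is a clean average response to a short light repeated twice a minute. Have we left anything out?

Yes, the cradle needs a water supply. Training will make your birds relaxed enough to sleep between lights, so the tidy passive design risks averaging over closed eyes.

Add a small trough at the beak tip, one pump to fill it and another to clear it. Make the clamp stiff and leave clearance for the lower jaw, and drinking will cost almost nothing in image stability. Mount a piezoelectric element beneath the jaw, plus a second nearby whose signal you subtract to remove scanner pickup.

Have your animal protocol cover a night without water before each scan and unrestricted access afterward. Then serve about 0.2 ml for 1 s inside every 2 s light, regardless of behavior. A flat jaw trace tells you to check whether the bird is dozing or sated.

Accept the reward activity this brings, and limit its influence by extracting signal from primary visual tissue, the entopallium. The response still belongs to both events, so allow for light-only and water-only trials. Include an eye camera too, both for those trials and to verify alertness, since the benefit has only been observed informally.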